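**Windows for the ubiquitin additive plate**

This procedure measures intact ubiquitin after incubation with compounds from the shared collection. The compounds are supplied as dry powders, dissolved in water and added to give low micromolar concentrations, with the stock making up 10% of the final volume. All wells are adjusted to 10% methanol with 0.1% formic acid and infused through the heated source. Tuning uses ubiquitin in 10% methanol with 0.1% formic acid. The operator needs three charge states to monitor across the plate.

1. Compare the sample and tuning solvents. DMSO from stocks, at about 5–15%, can lower the charge of even acid-unfolded proteins in heated electrospray, although reports conflict. These stocks are aqueous, so the solvents match and no correction applies.
2. Keep the three strongest adjacent states from tuning, because that spectrum represents the samples.
3. Centre each window at m/z = M/z + 1.007, where M is the average protein mass and z is the charge.
4. Run the routine untreated well first to check that its tallest peak falls within the selection.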